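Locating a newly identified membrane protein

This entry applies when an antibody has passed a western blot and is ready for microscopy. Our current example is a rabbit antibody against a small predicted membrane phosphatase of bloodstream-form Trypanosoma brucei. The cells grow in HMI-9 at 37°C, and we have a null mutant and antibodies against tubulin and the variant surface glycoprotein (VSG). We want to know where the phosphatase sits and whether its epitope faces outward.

Most people would add formaldehyde straight to the warm cells to preserve their natural state. That can abolish staining of proteins beneath the VSG coat. Warm, mobile VSG apparently becomes cross-linked over its shorter neighbours, whereas cold fixation leaves gaps for antibodies. Triton removes lipid and cannot reopen cross-linked protein. **The cells must be cold before they meet fixative.**

1. Cool the centrifuge to 4°C. Put 6% paraformaldehyde on ice, along with PBS (pH 7.5) containing 10 mM glucose and 40 mM sucrose. Glucose matters because de-energized cells can shed VSG.
2. Dilute the culture immediately with five volumes of ice-cold buffer to cool it quickly.
3. Pellet at 4°C and wash once in cold buffer to remove serum.
4. Resuspend gently in ice-cold buffer and add an equal volume of cold fixative, giving 3%. Hold at 0°C for 10 minutes, since even room temperature may weaken staining.
5. Wash twice in cold buffer to remove fixative, and settle the cells on poly-lysine.
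6. Block and quench for an hour in 5% BSA with 0.1 M methylamine, then stain. Room temperature is now acceptable.
7. Prepare a parallel sample fixed at 37°C. Stain both with and without 0.1% Triton, and use identical imaging settings so that they can be compared.

Signal in all four conditions suggests an exposed epitope, for which VSG is the control. Signal requiring detergent suggests an internal one, like tubulin. Signal requiring cold fixation but no detergent suggests an external epitope under the coat, like the invariant surface glycoprotein ISG-70. Obtain that third control, because VSG and tubulin will not reveal shielding.

Check specificity with the null mutant, check for movement during chilling with a fluorescent fusion, and confirm surface exposure by non-penetrating labelling. The evidence for the temperature effect is limited and qualitative, so repeat step 7 for each new antibody.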